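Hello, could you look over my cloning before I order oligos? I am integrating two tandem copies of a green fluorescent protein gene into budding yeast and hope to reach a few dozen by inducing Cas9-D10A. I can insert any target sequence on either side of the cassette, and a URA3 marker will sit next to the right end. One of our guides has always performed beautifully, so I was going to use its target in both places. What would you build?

Keep your favourite on one flank only, because two strong nicks can underperform or stop expansion altogether. Opposite it, try a different target with about a third to half of its solo rate, and also a weak one. Even a partner that barely works alone can multiply the gain. Measure each guide alone in the finished cassette, since URA3 may change its distance from the array and its strength. Compare the pairs and a no-guide control in triplicate, choosing by copies gained per generation. Few pairings have been tested, so treat that ratio as provisional.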